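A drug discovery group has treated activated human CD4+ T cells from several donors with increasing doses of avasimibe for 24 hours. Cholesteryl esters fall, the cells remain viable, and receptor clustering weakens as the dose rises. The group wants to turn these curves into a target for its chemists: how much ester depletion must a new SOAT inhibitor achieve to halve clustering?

Reading a target from these curves assumes that ester loss causes the response. Avasimibe, however, also suppresses glucosylceramide synthase (GCS) in these cells, shifting membrane sphingolipids about as much as the GCS inhibitor D-PDMP. Two effects can therefore grow with dose, and clustering could track esters even if SOAT contributes nothing. The controls follow from this ambiguity.

1. Each enzyme needs its substrate and product measured. Quantify free cholesterol and cholesteryl esters for SOAT, and plasma membrane ceramide (Cer) and hexosylceramide (HexCer) for GCS.

2. Each membrane signal equals the true amount times an unknown recovery, which cancels in a ratio. Dividing by vehicle then removes the donor's baseline:

   R = (HexCer/Cer with drug) / (HexCer/Cer with vehicle).

   A GCS block lowers the product, so R consistently below one suggests inhibition even without a ceramide rise. Use D-PDMP as a benchmark.

3. Causation requires blocking each enzyme separately. Measure clustering with vehicle, avasimibe, pactimibe, which inhibits SOAT but spares GCS, and the selective GCS inhibitor eliglustat. Match the SOAT inhibitors for ester depletion at non-toxic doses. D-PDMP has too many other effects to replace eliglustat.

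4. Lipid levels only imply activity, so assay it. Incubate 40 µg lysate protein with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2 for 30 minutes at 37 °C. Separate extracted lipids by thin-layer chromatography in chloroform/methanol/water (65:25:4), and quantify fluorescent glucosylceramide against vehicle and D-PDMP controls.

If only pactimibe reproduces the response, with sphingolipids unchanged, derive the target from its dose curve. If only eliglustat does, GCS is favoured, and an ester target would misdirect the chemists. If both do, both pathways may contribute. Confirm by knockout where possible.

Evidence for avasimibe's GCS effect is limited. Unchanged sphingolipids and GCS activity across your doses would make this confound unlikely.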